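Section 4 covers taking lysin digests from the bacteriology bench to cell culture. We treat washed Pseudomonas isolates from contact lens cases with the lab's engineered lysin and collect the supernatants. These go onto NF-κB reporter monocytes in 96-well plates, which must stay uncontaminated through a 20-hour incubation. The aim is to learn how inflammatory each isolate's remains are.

Most newcomers reach for a 0.22 µm filter, which can wipe out the response.

1. Leave the test sample unfiltered, because its activity may reside in lysin-bound clumps.
2. Neutralize the lysin in 100 µL and plate it at 37°C overnight or longer. Accept only colony-free samples, since survivors can kill monocytes.
3. Assay a filtered twin alongside, because the loss is known from just one lysin and strain and ours may differ.
4. Record the unfiltered value as the result, since the twin measures only what passes the membrane.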